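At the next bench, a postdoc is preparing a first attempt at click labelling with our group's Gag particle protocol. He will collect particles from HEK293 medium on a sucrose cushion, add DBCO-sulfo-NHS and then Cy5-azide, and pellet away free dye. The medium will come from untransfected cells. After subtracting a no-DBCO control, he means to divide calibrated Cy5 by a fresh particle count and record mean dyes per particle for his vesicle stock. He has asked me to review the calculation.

The calculation is right for this stock. The same division misleads when HEK293 cells are making Gag virus-like particles and the answer is credited to those particles. Such harvests contain a minority of extracellular vesicles that take most of the amine-directed label, while few of the virus-like particles are detectably labelled.

His cells are untransfected, so they make no Gag particles. Only the protocol is borrowed from that work. There is no virus-like majority to receive credit for the vesicles' dye, whatever the reason vesicles label more heavily, and the quantity he intends to record is the average over the particles he actually has.

His plan already covers what that average requires. Pelleting removes free dye, the control accounts for dye retained without the linker, and counting afterwards allows for particles lost in the spin. He should go ahead as written, divide the corrected Cy5 molecules per millilitre by the recovered particles per millilitre, and enter the result as the stock's mean dyes per particle.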